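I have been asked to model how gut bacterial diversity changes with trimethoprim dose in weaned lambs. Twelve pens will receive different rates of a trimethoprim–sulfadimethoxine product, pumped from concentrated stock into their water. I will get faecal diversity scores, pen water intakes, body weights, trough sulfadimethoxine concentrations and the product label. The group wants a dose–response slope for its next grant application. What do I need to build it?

My slope depends on a dose that we have no plan to measure. Pumped stock can deliver sulfadimethoxine near target while most trimethoprim never arrives, so the labelled ratio could inflate my dose axis more than tenfold.

I need both drugs assayed in several troughs, before each daily renewal and 1, 4, 8 and 12 hours afterwards. Each dose is then measured concentration times water intake, divided by body weight.

I will request those assays now. Without them, I will report trimethoprim as not determined and fit no slope for it.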